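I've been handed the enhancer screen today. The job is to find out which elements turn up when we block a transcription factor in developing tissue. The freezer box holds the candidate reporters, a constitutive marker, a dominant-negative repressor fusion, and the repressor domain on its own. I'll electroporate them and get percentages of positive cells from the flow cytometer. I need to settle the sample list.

First I'll add an enhancer from an unrelated cell type, with countable signal and outside this factor's control, and run it in the same backbone under both effectors. These fusions can boost unrelated reporters roughly two- to fourfold, which a nearly silent enhancerless vector could miss. That estimate is thinly supported, so I need my own. I'll calculate each reporter's fold change as fusion over repressor alone. A candidate counts as specifically upregulated only if it rises significantly and its fold change clearly beats the unrelated enhancer's in two independent experiments.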